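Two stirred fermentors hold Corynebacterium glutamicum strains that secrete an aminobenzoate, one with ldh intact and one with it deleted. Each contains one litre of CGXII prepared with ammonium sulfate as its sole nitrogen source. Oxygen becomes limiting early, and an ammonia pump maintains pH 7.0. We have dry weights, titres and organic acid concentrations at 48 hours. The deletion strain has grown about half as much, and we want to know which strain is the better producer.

Begin with the pump. At constant pH, each mole of acid protons calls for about one mole of ammonia, containing 14 g of nitrogen. With acids in mol/L, this gives:

Dosed nitrogen (g/L) ≈ 14 × (lactate + acetate + 2 × succinate).

Deleting ldh cuts acid output severalfold and so cuts dosing. The vessels thus differ in feed as well as genotype, and the growth gap cannot simply be assigned to redox balance.

Urea, absent here, supplies nitrogen independently of acid output and can restore roughly parental growth. Its CO2 might also aid NAD+ regeneration through succinate, so ample ammonium does not exclude a benefit. Evidence is limited and neither mechanism is established. Therefore, grow both strains with and without 5 g/L filter-sterilised urea, in replicate, at identical agitation, aeration and volume, with acid available.

Next, titre equals biomass multiplied by product per biomass. Since the first factor may be repairable, shortlist on the second, while checking absolute titre. Rescue will probably shrink that advantage, so decide on fed-batch titre, yield and volumetric productivity, with both strains in the supplemented medium.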